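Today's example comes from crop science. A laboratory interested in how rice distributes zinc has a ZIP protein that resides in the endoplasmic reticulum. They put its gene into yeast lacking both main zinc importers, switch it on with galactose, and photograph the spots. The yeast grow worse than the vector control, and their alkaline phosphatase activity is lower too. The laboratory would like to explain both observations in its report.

Notice where this protein lives. A ZIP in the ER changes two pools at once, lowering zinc in the lumen and raising it in the cytosol. The phosphatase result hints at the first change, and you may want to blame the poor growth on that. But depletion can be present while cytosolic excess does the damage, apparently even in yeast that import zinc poorly.

How would you tell? Use TPEN, a chelator that gets inside cells. Spot both strains on galactose with and without 20 µM, and back off if the control falters. Then ask whether the cells making the rice protein really grow better than they did untreated. Merely dragging the control down does not count. Chelation should cure neither a zinc shortage nor an expression burden, so recovery is consistent with transport into the cytosol.

You could also try 3 mM zinc chloride, but making sick cells sicker tells you less. This pattern is known from a single transporter, and rice may differ, so include a transport-dead version as a check.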